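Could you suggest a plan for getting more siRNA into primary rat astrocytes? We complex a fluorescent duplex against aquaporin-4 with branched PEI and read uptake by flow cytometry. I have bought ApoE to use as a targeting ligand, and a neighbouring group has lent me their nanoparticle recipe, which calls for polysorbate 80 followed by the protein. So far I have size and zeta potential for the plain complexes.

Drop the polysorbate step. It anchors ApoE on solid nanoparticles, but can abolish polyplex uptake even while size and charge look normal and more ApoE binds.

Form your complexes at N/P 7 in 10 mM HEPES, pH 7.2, for 30 minutes. Add ApoE directly, starting at 12.5 µg/mL, for one hour at room temperature. Judge them by trypan-quenched uptake and knockdown against uncoated complexes and free siRNA.

Expect little gain with PEI and more with a hydrophobic polymer. The evidence is narrow, so confirm any benefit in your astrocytes.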